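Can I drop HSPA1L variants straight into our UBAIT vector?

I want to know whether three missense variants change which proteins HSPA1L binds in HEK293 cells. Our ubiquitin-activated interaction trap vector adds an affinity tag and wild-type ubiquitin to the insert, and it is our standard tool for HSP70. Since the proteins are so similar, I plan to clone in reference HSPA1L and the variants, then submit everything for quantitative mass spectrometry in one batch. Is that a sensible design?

Test the ubiquitin half of the fusion before you make the whole panel. Similarity to HSP70 does not tell you that a bait will work in this vector. HSC70 is 85% identical to HSP70, yet in U2OS cells its wild-type ubiquitin fusion produces virtually no significant hits. With a lysine-to-arginine change at ubiquitin position 48 (K48R), it produces hundreds or more. HSP70 does fine either way.

HSPA1L in HEK293 could resemble either of them. Should the reference trap capture next to nothing, you would have no baseline from which to detect lost binding, and all your variants could look deceptively alike.

1. Make four constructs with reference HSPA1L: a K48R fusion, a wild-type ubiquitin fusion, and a ΔGG version of each. ΔGG removes ubiquitin's final two glycines and prevents conjugation. The control for the K48R trap must carry K48R too.
2. Express them side by side in your HEK293 cells, under the conditions you intend for the main experiment.
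3. Blot for the tag, comparing both the amount of bait and the ladder of conjugates above it.
4. Run a small purification of each and look for known HSPA1L partners. Judge each trap by how well it enriches them over its own ΔGG control. This is the deciding step, since a strong bait band alone does not demonstrate capture.
5. Favor K48R, and retain the old vector only if its enrichment is about as good. If neither enriches known partners, troubleshoot before scaling up.
6. Put all three variants into the chosen backbone, with matched ΔGG controls, and compare their enrichments with the reference across biological replicates.

Start with K48R on reference HSPA1L, and hold off on the big submission until the four-construct pilot has picked your backbone.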